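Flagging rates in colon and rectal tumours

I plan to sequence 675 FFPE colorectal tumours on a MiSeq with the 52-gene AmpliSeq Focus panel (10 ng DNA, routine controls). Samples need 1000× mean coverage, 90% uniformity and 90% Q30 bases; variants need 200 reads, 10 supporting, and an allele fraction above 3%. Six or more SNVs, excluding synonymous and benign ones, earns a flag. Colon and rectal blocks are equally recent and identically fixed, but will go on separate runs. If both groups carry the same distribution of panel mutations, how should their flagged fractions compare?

I start with what an amplicon assay needs from its material. This panel was designed for small amounts of fragmented, fixed tumour DNA, but it still relies on enough amplifiable molecules, limited chemical damage and a reasonable share of tumour cells. For the flagged fractions to separate, one of those properties, or the sequencing itself, must differ between the groups.

Formalin damage is my first concern. Ten nanograms is roughly 3,000 haploid genomes, and only some will amplify. In a poor block, a few deaminated cytosines can exceed 3% and produce false C-to-T calls, however deep the coverage. That could inflate flagging, but the blocks share age and fixation, so I expect similar inflation in both groups.

Separate runs tie anatomical site to batch, so could a run add or remove enough calls to matter? At 1000× coverage, a 3% variant has about 30 supporting reads, well above ordinary MiSeq substitution noise. With the same quality thresholds and acceptable controls, run variation should move only occasional borderline calls, and those change a flag only in tumours already near six.

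I also wonder about tumour content, because rectal cancers are often irradiated before resection. However, a clonal heterozygous variant falls below 3% only at roughly 6% tumour content or less. A substantial deficit would require many nearly tumour-free rectal blocks, which nothing here indicates and routine pathology selection should prevent. Pretreatment biopsies are preferable for any treated cases.

Given the same distribution of panel mutations, I expect about the same flagged fraction in colon and rectal tumours. Both fractions will probably be small, since most colorectal cancers have only a few qualifying variants on this panel, and they may differ by chance. Separate runs give me no reason to predict that either will be higher.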